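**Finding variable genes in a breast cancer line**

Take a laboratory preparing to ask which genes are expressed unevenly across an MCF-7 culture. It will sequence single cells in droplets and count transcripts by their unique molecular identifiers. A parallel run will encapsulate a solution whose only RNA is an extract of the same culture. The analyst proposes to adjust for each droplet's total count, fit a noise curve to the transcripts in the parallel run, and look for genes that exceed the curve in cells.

Droplet counts arise by sampling, since only a fraction of the molecules present are captured and read. Even droplets filled from one solution therefore differ. Sampling alone gives Poisson noise, whose variance equals its mean, and differences in overall yield spread the raw counts further.

A noise curve misleads when it is fitted to molecules that are noisier than the genes under study. This happens in some RNA-solution droplet controls with synthetic ERCC spike-ins, which fluctuate more than the sample's own transcripts. Experience differs among laboratories, so anyone relying on spike-ins should compare the two in their own control. Here, however, the solution contains only MCF-7 RNA. Whatever makes spike-ins noisy, they cannot affect this curve, and the analyst's proposal is sound.

The work proceeds in four steps.

1. Find the total count, N_i, for each of the n solution droplets. Adjusting for these totals is the most consequential step, because they explain most of what looks like extra noise in raw control data.
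2. From each gene's counts, k_i, obtain the mean fraction M = Σk_i/ΣN_i and the scaled variance V = ΣN_i(k_i/N_i − M)²/(n − 1).
3. Fit V/M = 1 + φμ across genes, where μ is the mean count and φ describes noise beyond sampling. When genes are close to Poisson, φ is small and the curve is practically V = M.
4. Repeat the first two steps in the cells, and order the genes by V/M.

As with any extract, the curve leaves out noise introduced when individual cells are broken open. A reasonable first allowance, though not a proven one, is to require candidates to stand clearly above both the curve and 1 + 0.01μ. The laboratory should fit its curve to the extract as proposed and report the genes that pass.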